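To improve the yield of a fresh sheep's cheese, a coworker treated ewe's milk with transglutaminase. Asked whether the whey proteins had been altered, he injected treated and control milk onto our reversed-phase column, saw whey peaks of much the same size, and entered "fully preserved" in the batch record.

Comparing peak areas is the standard check, but after this enzyme it can miss real losses. Cross-linked products probably emerge together with the whey proteins, topping up their peaks as the monomers are consumed. He needs a separation that works differently. He should run an enzyme dose series and an equally heated, enzyme-free control on non-reducing SDS-PAGE, locating the whey monomers with standards. Progressively fainter bands would indicate modification, however healthy the peaks look. Meanwhile, the record should say that preservation has not been established.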